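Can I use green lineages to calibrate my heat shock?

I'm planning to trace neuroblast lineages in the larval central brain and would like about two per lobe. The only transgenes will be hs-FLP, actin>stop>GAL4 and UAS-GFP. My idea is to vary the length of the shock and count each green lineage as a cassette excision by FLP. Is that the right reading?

That reading is right. Labeling without recombination troubles MARCM in these same neuroblasts because MARCM relies on tub-GAL80 to keep cells dark, and they can stop expressing it with the transgene still intact. Your flies have no GAL80 to switch off. Their cells stay dark because a stop cassette interrupts GAL4 expression, and FLP lights them up by removing it. Even a clone caused by leaky hs-FLP is a real excision. Count the lineages at each shock length and use the one that gives about two per lobe.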